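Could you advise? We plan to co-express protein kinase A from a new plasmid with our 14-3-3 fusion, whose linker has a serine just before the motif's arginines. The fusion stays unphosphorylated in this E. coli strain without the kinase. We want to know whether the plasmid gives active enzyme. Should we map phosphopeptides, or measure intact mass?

A treatment with several possible targets can make by-products that get counted as the real thing, much as mild acid turns arogenate into extra phenylalanine in plant extracts. Here the kinase can apparently phosphorylate the linker serine, which 14-3-3 may then bind backwards instead of the motif.

That misleads only when your conclusion depends on which serine is modified or bound. Yours doesn't, because phosphate on either one demonstrates active kinase. Mapping would add work without changing the answer. Measure intact mass with and without the plasmid, and look for gains of 80 Da per phosphate.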